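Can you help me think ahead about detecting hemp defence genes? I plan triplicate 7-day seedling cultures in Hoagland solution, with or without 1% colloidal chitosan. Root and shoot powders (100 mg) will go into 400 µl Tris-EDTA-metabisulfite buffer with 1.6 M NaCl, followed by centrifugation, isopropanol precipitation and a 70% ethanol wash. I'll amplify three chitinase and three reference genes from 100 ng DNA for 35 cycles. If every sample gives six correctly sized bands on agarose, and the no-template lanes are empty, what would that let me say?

Let's start with what goes into the tube. We are extracting genomic DNA, with no reverse transcription, so a band tells us that the target sequence is present and can be amplified. Roots and shoots carry the same genes whether or not they have met chitosan, and we would expect the same bands throughout.

We might worry that chitosan clinging to the roots could bind DNA or inhibit the polymerase. However, it is poorly charged and poorly soluble at the usual pH of Tris-EDTA, high salt weakens its binding, and centrifugation should remove most of it. To change our answer, it would have to make bands disappear, and every treated sample has given all six. The empty no-template lanes argue against reagent contamination, while correct sizes support the intended identities, although sequencing would be needed to distinguish closely related chitinases firmly.

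We could therefore say that the extraction gives PCR-quality DNA, and that all three chitinase and three reference targets are detectable in roots and shoots, with or without chitosan. That meets your detection aim. It says nothing about expression or induction, even if band brightness varies. For that, we would need DNase-treated RNA and RT-qPCR, normalised to reference genes shown to be stable under treatment.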